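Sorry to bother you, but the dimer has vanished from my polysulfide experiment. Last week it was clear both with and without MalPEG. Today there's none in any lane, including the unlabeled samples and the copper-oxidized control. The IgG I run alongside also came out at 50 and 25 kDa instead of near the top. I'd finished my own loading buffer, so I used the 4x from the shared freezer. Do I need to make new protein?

No, your protein is very likely fine. The shared 4x almost certainly contains DTT or mercaptoethanol. Your IgG gives it away, because 50 and 25 kDa are its heavy and light chains, which separate when their disulfides are reduced. The same reduction would split your dimer, including the copper-oxidized control.

Make some nonreducing buffer and rerun the gel. A standard 4x is 250 mM Tris-HCl at pH 6.8, 8% SDS, 40% glycerol and about 0.02% bromophenol blue. What you load depends on what you have left:

- If you kept any reaction mixture without loading buffer, use that. MalPEG-labeled samples should keep best, since their free thiols are blocked.
- If everything went into the shared buffer, repeat the treatment on another aliquot of the same prep. Removing the reductant won't restore the original linkages.

On that gel, run the IgG and copper control in both buffers, with a couple of empty lanes between the sets because reductant spreads sideways. In the fresh buffer, the IgG should be back near the top and the dimer should return. If the IgG is intact but the dimer is still missing, repeat the oxidation with fresh reagents on freshly desalted protein before considering a new prep.

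Keep today's image, as it is useful evidence that the dimer is reducible. Just don't compare its MalPEG shifts directly with last week's, since reduction also removes PEG attached through a persulfide.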